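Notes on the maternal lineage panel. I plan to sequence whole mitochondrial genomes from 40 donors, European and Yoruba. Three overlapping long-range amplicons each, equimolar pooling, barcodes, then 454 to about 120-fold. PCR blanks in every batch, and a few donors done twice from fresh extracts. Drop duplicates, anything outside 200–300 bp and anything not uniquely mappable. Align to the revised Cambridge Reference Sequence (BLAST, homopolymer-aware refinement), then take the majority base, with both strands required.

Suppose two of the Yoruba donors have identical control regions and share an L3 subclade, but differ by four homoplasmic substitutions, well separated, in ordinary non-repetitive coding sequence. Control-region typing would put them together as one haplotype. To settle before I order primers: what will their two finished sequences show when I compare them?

Let's follow those four sites through the pipeline. We amplify the whole molecule, so coding sequence gets read just as the control region does. Assuming we fragment the amplicons before barcoding, 120-fold means roughly 8,000 reads of 250 bp per donor. With about 33,000 possible start positions across both strands, removing duplicates costs us little.

Could the European reference pull both donors toward the same sequence? A Yoruba read will typically carry zero to a few mismatches in 250 bases, and we would need far more to lose the alignment. We then call the base from the reads, so the reference doesn't overwrite it. The characteristic 454 errors are homopolymer indels, which won't erase substitutions in ordinary sequence.

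Could nuclear copies of mitochondrial DNA outvote the true base? They would have to supply about half the reads, which is very unlikely with long amplicons from abundant mitochondrial template. We should judge unique mapping against the mitochondrial reference, so those copies don't make us discard good reads.

So we expect two finished sequences that match across the control region and differ at exactly those four coding positions, each well supported on both strands. They will share the L3 subclade but resolve as two distinct haplotypes. We can order the primers.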